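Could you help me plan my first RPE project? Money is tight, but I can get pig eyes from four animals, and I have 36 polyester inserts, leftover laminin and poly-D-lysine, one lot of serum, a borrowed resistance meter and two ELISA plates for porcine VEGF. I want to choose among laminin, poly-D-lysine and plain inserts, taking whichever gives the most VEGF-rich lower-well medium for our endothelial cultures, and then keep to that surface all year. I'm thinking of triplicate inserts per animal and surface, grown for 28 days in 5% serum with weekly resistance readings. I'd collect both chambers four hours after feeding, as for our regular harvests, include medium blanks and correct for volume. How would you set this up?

Your design fits your supplies closely. Four animals, three surfaces and triplicates use all 36 inserts, and both chambers give 72 samples. Assayed in duplicate, those take 144 wells, and a duplicate standard curve on each plate takes another 32, leaving 16 for medium blanks and spares.

Four hours might seem too short to collect measurable VEGF, but it probably is enough. Assuming 12 mm inserts and basal secretion of a few nanograms a day, you would collect roughly 0.5 ng in 1.5 mL, or about 300 pg/mL. Even if that guess is several times too high, a typical ELISA should read it. Any serum contribution is covered by your blanks and single lot.

A leaky monolayer could let apical VEGF into the lower well and flatter a poor surface. However, a protein of about 40 kDa crosses a confluent layer slowly over four hours, and your resistance readings should expose large gaps. A surface might also win simply by carrying more cells or keeping them less mature. That would matter for a claim about RPE physiology, but you want VEGF-rich medium, and you are measuring it under your actual harvest conditions.

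The likeliest disappointment is a near tie, since over 28 days the cells lay down their own matrix and the original coating tends to matter less. Four animals could reveal a consistent twofold advantage but probably not one of 15 percent, and missing so small a gain would cost you little.

Go ahead as you have planned. Seed each animal's nine inserts at the same density, take your weekly readings, and collect on day 28, with two complete animals on each ELISA plate. Average the triplicates and compare lower-well concentrations within each animal. Keep the surface that leads consistently across the pigs, and if none does, use plain inserts for the year, since they cost you nothing to coat.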